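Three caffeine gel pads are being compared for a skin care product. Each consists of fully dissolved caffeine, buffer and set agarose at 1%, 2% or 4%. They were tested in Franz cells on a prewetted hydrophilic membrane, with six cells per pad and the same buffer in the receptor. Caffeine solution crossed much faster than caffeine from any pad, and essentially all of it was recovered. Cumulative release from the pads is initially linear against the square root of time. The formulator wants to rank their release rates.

Caffeine passes through the pad and then the membrane, so the resistances approximately add:

R(observed) = R(pad) + R(membrane).

The solution run estimates the last term. That estimate carries over to the products provided they leave the membrane unchanged.

With a poorly soluble drug in lipid vesicles, this condition can fail. Vesicles may associate with the membrane and add a resistance that varies with composition. Rate, lag and retention must then be compared across membranes for every formulation.

These pads, however, hold only dissolved caffeine and buffer in a set network. They have no vesicles or lipid to deposit, so the membrane meets the same aqueous caffeine in every run. Fast passage and full recovery of the solution therefore show that R(membrane) is small, and the ordinary check is sufficient.

Keep the membrane and analyze the existing data. Diffusion from a slab initially gives Q = 2C₀√(Dt/π), where Q is release per area, C₀ the starting concentration and D the diffusion coefficient. Fit Q against √t for each cell, and rank the pads by mean slope wherever the differences exceed replicate uncertainty.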